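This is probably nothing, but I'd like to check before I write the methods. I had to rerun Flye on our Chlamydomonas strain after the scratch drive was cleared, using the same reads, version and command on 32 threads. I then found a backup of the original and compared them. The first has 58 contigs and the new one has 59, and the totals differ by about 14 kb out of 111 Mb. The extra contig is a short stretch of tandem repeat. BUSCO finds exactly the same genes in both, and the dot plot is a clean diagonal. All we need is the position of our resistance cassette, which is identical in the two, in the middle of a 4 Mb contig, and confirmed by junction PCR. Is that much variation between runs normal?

Yes, that's normal. Multithreaded Flye isn't fully deterministic, because the order in which threads finish can tip borderline decisions, typically in repeats. One short tandem repeat contig and 14 kb out of 111 Mb, about 0.01%, is just that sort of variation, and your cassette position is the same in both and independently confirmed by PCR.

There's no need to rerun anything. Use whichever assembly your downstream analysis was done on, take all statistics and coordinates from it, and archive that exact file somewhere off scratch. In the methods, give the Flye version, command and thread count, and mention the junction PCR. It also helps to report the insertion site against the public Chlamydomonas reference, with its version, so readers can find it without your contig names.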